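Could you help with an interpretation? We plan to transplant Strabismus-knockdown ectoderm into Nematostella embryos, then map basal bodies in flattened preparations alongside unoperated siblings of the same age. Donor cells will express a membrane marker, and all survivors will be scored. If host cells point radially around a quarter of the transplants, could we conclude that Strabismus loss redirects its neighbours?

Your marker takes care of mistaking donor cells for host. However, the siblings differ in receiving no delivery at all, so whatever the vehicle does will be attributed to its contents. Empty lipid-protein disks, for instance, can increase mouse blood progenitor numbers by an unknown route, flattering any cargo they carry.

Your vehicle is a piece of tissue. In Clytia, badly integrated grafts can create aboral poles without knockdown, probably mechanically, whereas core polarity knockdowns reverse only aboral neighbours, and only away from the Wnt3 source. For Nematostella this is just a suspicion, but occasional radial patterns could be falsely blamed on Strabismus.

To find out, transplant control tissue too, and leave the embryos unflattened. Reconstruct their surfaces from actin staining, flagging protruding rosettes and elongated border cells before you see polarity. Record distance from the oral pole. Credit the gene only if reorientation surrounds flush knockdown grafts and is absent around flush controls.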